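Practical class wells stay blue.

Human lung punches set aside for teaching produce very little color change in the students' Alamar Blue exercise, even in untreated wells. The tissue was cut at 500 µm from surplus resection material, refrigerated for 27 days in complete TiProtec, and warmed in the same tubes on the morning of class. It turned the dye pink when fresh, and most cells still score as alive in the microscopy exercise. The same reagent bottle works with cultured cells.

Prepare the next batch without deferoxamine and LK 614, the iron chelators in complete TiProtec. After nearly four weeks and rewarming in the storage liquid, they can cut lung slice metabolism to roughly a fifth of what the base solution preserves. The microscopy result does not rule this out, because membranes can outlast metabolic function.

The evidence is limited and the mechanism unknown, so rehearse the fix before the next course.

1. Rest slices overnight in medium and read the donor's baseline.
2. Randomly divide 4 mm punches from one slice between the two recipes. Refrigerate each in 500 µL with 1% penicillin/streptomycin, undisturbed, for all 27 days. A two-week rehearsal would miss the problem.
3. Warm the tubes at 37 °C for three hours, then give triplicates two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12.
4. Keep the recipe with the higher value of 100 × (stored signal − blank) / (baseline signal − blank).

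Expect only about half the fresh signal even after this change. If possible, obtain tissue within 14 days of class, when either recipe will serve.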